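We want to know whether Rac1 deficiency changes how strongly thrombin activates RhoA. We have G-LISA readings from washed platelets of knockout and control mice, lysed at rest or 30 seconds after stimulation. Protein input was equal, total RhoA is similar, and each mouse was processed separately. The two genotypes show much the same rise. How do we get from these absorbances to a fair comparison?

Within the linear range, absorbance minus the blank is proportional to the active RhoA pooled from everything lysed. Suppose a fraction f of the mutant material has k times the control activity, while the rest is unchanged. The measured ratio is then (1 − f) + fk, or 1 + f(k − 1).

This causes trouble in dividing cultures when a difference is confined to G2. There f is small, the ratio approaches one, and synchronization is needed to expose the change.

Platelets have no nucleus and no cell cycle, and these all received thrombin for the same time. As far as phase is concerned, f equals one, so the ratio reduces to k. The usual comparison is therefore correct.

Subtract the blank and average the technical wells. For each mouse, divide the stimulated signal by the resting signal. Compare the logarithms of these fold changes between genotypes, using mice as replicates, and show the resting values too. Report that you detected no difference in activation at 30 seconds, and give the confidence interval.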